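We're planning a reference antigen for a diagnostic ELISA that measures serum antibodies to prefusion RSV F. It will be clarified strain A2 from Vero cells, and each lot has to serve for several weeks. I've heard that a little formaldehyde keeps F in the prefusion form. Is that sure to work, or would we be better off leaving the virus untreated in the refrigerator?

It does slow the loss, but it doesn't stop it, and you need a good starting stock. Untreated, your virus would lose almost all its prefusion F within three days at 4 °C.

Infect at a multiplicity of 0.1–0.5 and harvest at 60–63 hours. Scrape and clarify cold. Don't sonicate, since sonicated stocks are especially liable to start with little prefusion F. Fix at once with about 0.05% formaldehyde at 25 °C for 24 hours, recording the percentage as formaldehyde rather than formalin. Dialyze into 550 mM sodium chloride, store aliquots at −80 °C, and confirm inactivation separately.

Below roughly 0.016%, prefusion F still decays, and above roughly 0.18%, even total F binding can nearly vanish. Those boundaries come from one run, so bracket 0.05% on your first lot.

Titrate each preparation in a sandwich ELISA against a stabilized prefusion standard, detecting prefusion F with AM22 and total F with motavizumab. Divide the first concentration by the second, and adopt the treatment that keeps both this ratio and total F high over your period of use.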